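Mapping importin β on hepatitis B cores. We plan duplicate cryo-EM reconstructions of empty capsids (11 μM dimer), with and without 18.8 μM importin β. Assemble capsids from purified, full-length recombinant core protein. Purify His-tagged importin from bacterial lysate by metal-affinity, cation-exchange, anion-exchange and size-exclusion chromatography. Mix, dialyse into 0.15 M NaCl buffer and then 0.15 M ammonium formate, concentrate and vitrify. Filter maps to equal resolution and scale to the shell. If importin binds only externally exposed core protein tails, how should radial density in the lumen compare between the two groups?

Radial density reports the average mass at each distance from the capsid centre. Importin bound to exposed tails adds mass outside the shell, while the lumen contains only solvent and the tails that remain inside.

Could stray nucleic acid add interior density? The arginine-rich tails bind it readily, but these capsids are assembled empty from purified protein, and any trace in that stock is shared by both groups. A difference would require nucleic acid to arrive with the importin, survive four columns, including two ion-exchange steps that separate it well from protein, and then enter preformed shells in bulk. That is too unlikely to affect the comparison.

With matched resolution and shell scaling, the extra density should appear outside the capsid, probably weak and smeared because the tails are flexible. **Lumen density should be essentially the same in both groups**, with at most a small decrease just beneath the shell where importin holds tails outside. A reproducible increase would argue against purely external binding.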